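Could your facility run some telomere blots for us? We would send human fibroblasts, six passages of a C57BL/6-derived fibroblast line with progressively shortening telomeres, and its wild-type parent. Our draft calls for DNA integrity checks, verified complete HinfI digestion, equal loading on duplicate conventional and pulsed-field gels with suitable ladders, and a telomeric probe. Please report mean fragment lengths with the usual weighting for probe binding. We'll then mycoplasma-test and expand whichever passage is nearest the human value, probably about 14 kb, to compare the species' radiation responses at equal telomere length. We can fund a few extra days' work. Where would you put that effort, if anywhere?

Degradation, partial digestion and poor resolution of long mouse fragments could all distort these blots, but your integrity checks, digestion controls and paired gel systems cover them. Weighting for probe binding deals with the stronger signal from longer telomeres. More replicate blots would therefore add little to what should already be a good measurement of terminal restriction fragment length.

Your radiation comparison, though, needs equal lengths of telomeric repeat. Each fragment also contains the DNA between the last HinfI site and the start of the repeat tract. In human cells this commonly adds a few kilobases. Mouse chromosome ends have different adjoining sequences, so there is no reason to assume they add the same amount. The offset largely cancels when following passages of one line, but it need not cancel between species. For illustration, two 14 kb fragments carrying 3 and 7 kb of flanking DNA would have telomeres of 11 and 7 kb. Both gels would show a convincing match, and the usual weighting would not expose the error. Nor would the wild-type parent, which shares the mouse flanking sequences.

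The size of that mismatch is unknown, but it could be enough to make you expand the wrong passage. Adding restriction enzymes might trim the flanks without establishing how much remained. Nanopore sequencing with adapters attached at the chromosome ends would measure the tract directly, from the subtelomeric boundary to the terminus, and could use the same intact DNA preparations.

I would spend the extra days on that sequencing, covering the human cells and all six passages in one barcoded run before you expand anything. If the repeat lengths support the passage chosen by blot, keep it. If they favour another, expand that one instead, and if none comes close, extend the passage series in the direction needed before calling the comparison length-matched.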